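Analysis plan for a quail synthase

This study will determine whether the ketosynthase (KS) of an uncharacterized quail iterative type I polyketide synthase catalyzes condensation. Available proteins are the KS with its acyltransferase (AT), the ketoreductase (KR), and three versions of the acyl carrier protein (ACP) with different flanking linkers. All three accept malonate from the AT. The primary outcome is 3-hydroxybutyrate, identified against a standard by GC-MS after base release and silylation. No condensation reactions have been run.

The customary first move would be to try the three native constructs, then adjust conditions until product appears. All could remain negative with a functional KS, because accepting malonate does not guarantee that an excised ACP supports condensation. The first run will therefore include *E. coli* holo-ACP, a naturally free-standing carrier, as a fourth arm. Its benefit is not widely established and will be judged by product formation.

An arm will be interpreted only after mass spectrometry confirms carrier loading and KS priming. Each will receive 100 µM holo-ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH for three hours at room temperature. A positive signal must be suppressed by KS omission, cerulenin and a catalytic cysteine-to-alanine substitution.

Any positive arm will establish one condensation, without implying a native rate. Product confined to the fourth arm will implicate the excised carriers. Four negative arms will be reported as inconclusive, prompting KR checks on each acetoacetyl-ACP and a full-length assay to address a defective KS fragment.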